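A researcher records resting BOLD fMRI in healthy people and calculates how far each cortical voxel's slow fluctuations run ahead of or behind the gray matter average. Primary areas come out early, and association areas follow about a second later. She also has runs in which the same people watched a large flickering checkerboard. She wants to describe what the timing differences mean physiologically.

**Question 1. Does the delay measure how long blood takes to reach association cortex?**

It probably does so only in small part. Arrival times in healthy cortex differ by up to roughly half a second, while local hemodynamic responses differ by seconds. The later region most likely responds more slowly, although lag alone cannot separate the two contributions.

**Question 2. How can she find out whether this applies to her data?**

She should check directly, because reports are inconsistent. The checkerboard activates visual cortex almost simultaneously. For each voxel, she finds the shift maximizing correlation with the activated region's mean. She then centers the task and resting maps, correlates them over shared voxels, and tests the Fisher-transformed correlations across people. Positive agreement means the pattern can appear without a traveling trigger.

**Question 3. Would removing the global signal leave purely neural timing?**

No. Each network's activity passes through the same local vessels and acquires similar delays. She should correct regional timing, approximated by her global lag map, before claiming neural propagation.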